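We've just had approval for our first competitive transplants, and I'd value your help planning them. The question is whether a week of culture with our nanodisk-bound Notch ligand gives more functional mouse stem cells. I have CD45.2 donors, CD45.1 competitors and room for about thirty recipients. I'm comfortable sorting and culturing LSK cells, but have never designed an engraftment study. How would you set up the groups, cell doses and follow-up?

I'd compare equal starting inputs, transplanting each well's entire progeny.

1. Use four groups of seven: fresh LSK cells, and cultures with buffer, matched empty disks or ligand disks. Empty disks matter because apoA-I/phospholipid carriers can raise total and LSK numbers on their own, and only engraftment will show whether that adds functional stem cells.
2. Give each recipient 1,000 fresh LSK cells or their day-seven progeny, plus 200,000 CD45.1 marrow competitors. Split across two independent sorts.
3. Use CD45.1 recipients (CD45.1/CD45.2 if available, to distinguish residual host cells), typically given two 5 Gy doses four hours apart. Confirm dosing and supportive care locally.
4. Bleed every four weeks to sixteen, measuring donor myeloid, B and T cells, then analyze marrow.

Sustained multilineage chimerism above empty disks, especially in granulocytes, supports a ligand benefit. Freeze marrow for secondary transplants. Counting stem cells requires a later limiting dilution study.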